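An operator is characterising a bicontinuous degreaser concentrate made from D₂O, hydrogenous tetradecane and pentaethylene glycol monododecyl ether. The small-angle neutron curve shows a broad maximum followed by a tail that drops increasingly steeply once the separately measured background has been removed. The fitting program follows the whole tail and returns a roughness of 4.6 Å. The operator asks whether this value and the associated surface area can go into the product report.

A tail like this arises when neutrons scatter from one slightly blurred boundary between heavy water and hydrogenous material. The boundary gives the q⁻⁴ decay, and its roughness t supplies the extra damping in I = Kq⁻⁴exp(−q²t²).

That description becomes unreliable when a surfactant carries bulky hydrogenous sugar headgroups. These probably scatter as an additional layer, making t too small and the area too large. The surfactant in this concentrate is a plain ethoxylate, so that cause is absent, and 4.6 Å is an ordinary value for its class.

No corrective action is needed. Make the routine check that q⁴exp(q²t²)I is flat against q beyond the maximum, and then finish the standard Porod calculation. Integrate the background-subtracted curve to obtain Q = ∫q²I dq, extrapolating the ends in the same way as for other batches. The specific interface is S/V = πφ(1−φ)K/Q, where φ is the oil volume divided by the combined oil and water volume. Enter S/V and t in the report with their normal error estimates.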